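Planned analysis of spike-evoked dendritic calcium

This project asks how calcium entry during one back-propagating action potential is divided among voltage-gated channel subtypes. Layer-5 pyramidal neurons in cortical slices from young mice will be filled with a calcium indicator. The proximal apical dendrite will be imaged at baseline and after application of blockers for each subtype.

A quick tally of lost signal would miss N-type influx altogether and might exaggerate T-type influx. At this location, N-type block takes away BK potassium channel activation, widening the spike and lifting calcium about a quarter above baseline. ML218 and NNC 55-0396, given together to block T-type channels, cut calcium by roughly a third but reduce spike height too. Neither case meets the requirement that the same spike drive both measurements. Since the picture is not uniform across laboratories and cell types, we will verify each drug in our own preparation.

**Primary check.** Spike height and width at the calcium imaging site will be compared before and after each blocker, alongside vehicle controls. Cells will be loaded with the voltage dye JPW1114 at 0.2 mg/mL for 30 minutes, then repatched with dye-free solution. We will acquire at 20 kHz, average four trials for each condition, and align traces on their peaks before pooling cells.

**Timing.** Widening within 0.5 ms after the peak will count as early. We expect only late widening with L-type block, inconsistent early widening with P/Q-type block, and no detectable change with R-type block.

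**Retest.** Early widening or increased calcium will trigger a second experiment. BK will be blocked with locally applied 1 μM iberiotoxin before the calcium blocker is added. N-type block, using 1 μM ω-conotoxin-GVIA, will be retested whatever its initial effect, because coupling could conceal part of a decrease.

**Calculation.** The fractional loss is 1 − (signal with blocker / reference signal). The reference is the pre-drug signal, or iberiotoxin alone in the retest. There we expect N-type block to remove about a fifth, which describes influx during a broadened spike and may not be its usual share. A rise that persists would implicate something else. The retest leaves the T-type ambiguity open.

**Reporting.** A subtype will receive an approximate share if its block is selective, calcium declines and the local spike is unaffected. All other outcomes will be tabulated as drug-sensitive fractions, with no ordering of subtypes.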